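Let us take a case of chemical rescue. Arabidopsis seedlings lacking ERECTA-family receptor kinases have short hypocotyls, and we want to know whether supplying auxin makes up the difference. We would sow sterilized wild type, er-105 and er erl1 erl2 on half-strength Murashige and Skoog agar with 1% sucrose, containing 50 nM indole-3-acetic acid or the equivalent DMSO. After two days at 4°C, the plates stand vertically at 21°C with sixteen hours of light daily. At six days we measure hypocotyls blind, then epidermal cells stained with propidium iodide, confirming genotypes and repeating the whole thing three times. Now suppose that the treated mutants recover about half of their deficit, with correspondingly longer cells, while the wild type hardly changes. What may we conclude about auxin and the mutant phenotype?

We notice first that indole-3-acetic acid breaks down in illuminated medium, so after six long days the seedlings will be receiving less than the nominal 50 nM. Could that mislead us? All genotypes share the same medium and light, and decay would tend to weaken a rescue. It cannot create the difference from the DMSO controls, although it does stop us from treating half as the most that auxin could achieve.

The nearly unchanged wild type is informative, because it shows that this dose does not simply lengthen every hypocotyl. The longer epidermal cells tell us that the mutants recover at least partly through cell expansion.

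We may therefore conclude that added auxin partly compensates for the loss of ERECTA-family receptors, and that the mutant cells remain able to elongate in response to it. This supports the view that insufficient auxin supply or response contributes to their short hypocotyls. It leaves open whether the receptors affect auxin synthesis, transport or sensitivity, and whether the remaining deficit is independent of auxin.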